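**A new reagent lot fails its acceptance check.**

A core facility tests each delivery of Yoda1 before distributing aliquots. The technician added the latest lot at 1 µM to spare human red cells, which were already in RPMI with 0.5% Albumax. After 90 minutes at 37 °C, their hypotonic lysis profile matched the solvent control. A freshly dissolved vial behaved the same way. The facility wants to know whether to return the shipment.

**Likely cause.** Fully active Yoda1 would be expected to fail this check. In RPMI/Albumax, this concentration leaves lysis profiles superimposed for around 3 hours, and dehydration emerges at about 6 hours. The familiar 30-minute response belongs to saline containing 2 mM calcium. RPMI has about a fifth as much, which probably slows the potassium loss through Gardos channels that draws water out. Opening another vial leaves that problem in place.

**Remedy.**

1. Test the lot in saline first. Wash cells into 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, and expose them to 1 µM Yoda1 or solvent for 30 minutes.
2. To verify performance in medium, extend the 37 °C incubation, withdrawing cells at 0.5, 3, 6 and 24 hours. Pair every withdrawal with solvent-treated cells from that donor, ideally using about four donors.
3. Pipette 10 µL of cells into 250 µL at each step of a hypotonic saline series. Centrifuge after 5 minutes and record supernatant absorbance at 415 nm.
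4. Obtain the half-lysis tonicity, C50, from a four-parameter sigmoid. Subtract the solvent value from the treated value. A negative difference signals dehydration.

**Decision.** If the saline sample shifts, the lot is active, even when early samples in medium show nothing. If neither shifts, check the dilution, buffer and lysis series, using a trusted lot if available, before contacting the supplier.

To verify a late response, weigh and dry a pellet, calculate (wet mass − dry mass)/dry mass, and allow for trapped medium. Treated cells should contain less water and have lost more potassium than they gained sodium.

**Caution.** The six-hour figure is thinly documented, and calcium has not been separated from other differences between the solutions, such as protein. Locate the onset in your own cells before writing it into an acceptance specification, and recheck it whenever the dose or calcium changes.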